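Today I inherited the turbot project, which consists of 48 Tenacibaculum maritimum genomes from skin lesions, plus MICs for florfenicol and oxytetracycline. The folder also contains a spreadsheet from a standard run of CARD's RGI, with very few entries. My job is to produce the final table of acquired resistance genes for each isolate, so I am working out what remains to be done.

RGI's categories depend on a bitscore cutoff set for each gene, and a nearly identical gene can fall below it. Even a full-length floR at 99% protein identity can be rated Loose, which the standard run omits. In a species so thinly represented in CARD, this spreadsheet cannot tell me how many carriers I have.

1. I will repeat `rgi main` on everything with `--include_loose`. This matters most. I will not rely on `--include_nudge`, which promotes hits of at least 95% identity regardless of length.
2. I will filter protein homolog hits to at least 80% identity and 80–120% of reference length, and confirm that each alignment spans most of the reference. Strict hits get the same treatment, since they can have low identity.
3. Because those values are unvalidated, I will sort by identity and look for a gap. I will inspect intermediate hits and any whose `Best_Hit_Bitscore` is just under `Pass_Bitscore`.
4. I will run ResFinder on all 48 genomes and retain imperfect matches.
5. I will score intact genes backed by both tools as present and align disputed ones directly. Neighboring mobility genes and GC content unlike the rest of the genome would support acquisition.
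6. I will set the calls beside the MICs. Where resistance is unexplained, I will search the annotation and accessory genes, listing candidates separately. Point mutations, such as those in gyrA, need their own analysis.

The evidence for such misses is narrow, and I do not know how often they happen in Tenacibaculum. Cutoffs and defaults also change between releases, so I will test the pipeline on a known carrier of a floR variant if I can get one. Empty cells will say "not detected", with versions and thresholds in the legend, and I will note that a sequence match does not prove function.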